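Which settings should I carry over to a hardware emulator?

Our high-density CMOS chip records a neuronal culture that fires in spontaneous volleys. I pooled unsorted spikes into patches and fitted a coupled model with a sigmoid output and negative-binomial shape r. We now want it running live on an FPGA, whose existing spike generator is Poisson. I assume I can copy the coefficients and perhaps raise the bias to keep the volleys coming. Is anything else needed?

Leave the bias alone and carry over r. Multiply each patch's mean by a fresh, independent Gamma(shape r, scale 1/r) draw at every time step, before the Poisson generator. That recovers your fitted distribution exactly.

The extra variability seems mainly to stop volleys, because silent stretches can collapse saturated activity. Copying only the coefficients should therefore give plenty of volleys that last too long. The scarcity you anticipate is what to expect after refitting with a Poisson likelihood.

The amount of lengthening is not established, so time the volleys under both generators in software first.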